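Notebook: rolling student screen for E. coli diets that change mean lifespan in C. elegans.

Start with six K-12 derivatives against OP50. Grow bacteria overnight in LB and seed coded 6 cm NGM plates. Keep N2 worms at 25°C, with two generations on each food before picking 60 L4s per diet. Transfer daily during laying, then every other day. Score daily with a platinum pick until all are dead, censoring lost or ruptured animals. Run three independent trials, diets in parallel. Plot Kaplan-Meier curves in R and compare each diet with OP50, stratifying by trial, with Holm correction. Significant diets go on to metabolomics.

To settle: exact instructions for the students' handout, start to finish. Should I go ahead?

Since the target is mean lifespan, I need the handout to specify a test of that quantity. Students would probably default to a stratified log-rank test, which compares death rates over time. Live diets can change the curve's shape, for example by causing early infection deaths while benefiting survivors. Log-rank could then miss a changed mean or flag an unchanged one. The area under the Kaplan-Meier curve estimates the mean directly.

Censoring may not even out between diets either. OP50 makes thin lawns, while K-12 strains often grow thicker ones, potentially changing escape and rupture. If rupture removes frail worms more often on one food, that food will look too beneficial.

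OP50 is a B strain, so metabolomics will reveal many unrelated lineage differences, but that does not invalidate screening whole diets. Two generations on each food address carryover, parallel trials share the temperature, and transfers avoid FUdR's effects on bacteria.

I am fairly confident you can go ahead with two precautions: test means directly and check sensitivity to rupture. My handout would read as follows. Grow each strain overnight in LB and seed coded 6 cm NGM plates alike. Keep N2 at 25°C for two generations on each food, then pick 60 L4s per diet as day zero. Transfer daily during laying, then every other day. Score daily until none remain, counting worms unresponsive to gentle prodding as dead and recording the date and reason for each censoring. Complete three independent trials with diets in parallel. Plot the curves and use survRM2 to estimate each restricted mean difference from OP50 within trials, using a common late cutoff. Pool across trials and apply Holm correction to the six comparisons. Repeat with ruptures counted as deaths, and send significant diets to metabolomics, flagging any whose result changes.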